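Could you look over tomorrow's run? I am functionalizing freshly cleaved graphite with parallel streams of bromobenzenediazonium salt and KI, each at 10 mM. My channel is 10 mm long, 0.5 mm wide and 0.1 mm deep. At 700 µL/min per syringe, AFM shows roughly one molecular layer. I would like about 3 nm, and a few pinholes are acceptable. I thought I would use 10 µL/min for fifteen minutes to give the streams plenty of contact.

I would center tomorrow's work on 75 µL/min per syringe. Your channel holds 0.5 µL, so a combined 150 µL/min keeps liquid inside for 0.2 seconds. Your proposal stretches that to 1.5 seconds and may well produce another single layer. Mixing improves, but the reaction also makes iodine, which is thought to mop up the radicals as it accumulates.

In the morning, graft three pieces at 25, 75 and 225 µL/min per syringe, giving each fifteen minutes. The 0.2-second target comes from limited evidence in one geometry, so you need to check both sides.

Next, measure scratch depths with AFM settings that resolve 1 nm. Use identical channel coordinates, since height changes downstream and is lower toward the KI side. If an outer setting wins, test beyond it.

Finally, use the best setting for a long run. Later layers grow slowly, so plan on a couple of hours and check the height afterward. At 75 µL/min, two hours takes 9 mL per syringe. Save long, slow runs for occasions when eliminating pinholes is your priority.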